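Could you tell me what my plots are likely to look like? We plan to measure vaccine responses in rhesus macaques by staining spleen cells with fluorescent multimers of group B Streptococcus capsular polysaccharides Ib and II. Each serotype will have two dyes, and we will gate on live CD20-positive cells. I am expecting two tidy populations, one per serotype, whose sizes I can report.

You may get a third population binding both. In human blood mononuclear cells, these sialylated probes stain multi-serotype B cells, partly through Siglec-9, and blocking reduces them. In macaque spleen, both problem and remedy need checking. Choose an anti-Siglec-9 that recognises the macaque receptor, and pretreat portions of one sample with nothing, 10 µg/mL isotype control or 10 µg/mL blocker. Count only cells with exactly one serotype's dye pair, listing dual binders separately, and see whether those counts shift. Adopt the block if it reduces dual binders and the isotype doesn't.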